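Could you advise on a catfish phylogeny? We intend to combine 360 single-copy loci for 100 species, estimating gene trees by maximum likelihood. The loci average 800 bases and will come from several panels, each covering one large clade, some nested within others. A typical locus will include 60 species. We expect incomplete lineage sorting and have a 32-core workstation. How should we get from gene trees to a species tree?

**Reply:** Notice that your gaps will follow the very structure you want to infer. Two datasets can be equally incomplete yet suit different methods, because performance depends on where the holes lie as well as on how many there are.

Your panels leave about 40% missing per gene. Were those absences random, I would suggest hybrid weighted ASTRAL, which leads up to about 60%. At 80% or more, where its advantage can reverse, I would suggest Asteroid and unweighted ASTER alongside ASTRAL-III. With clade-restricted loci, however, both weighted ASTRAL and ASTRAL-III deteriorate, for reasons not established. Choosing by percentage alone could cost you correct branches.

Use support-weighted ASTRID, which holds its accuracy under this pattern to roughly 45% missing. Beyond that its behaviour is uncertain, so count again after filtering. Compute aBayes supports, leave weak branches uncollapsed, and convert each support s to (3s − 1)/2. Make sure imputation is on for any species pairs that never share a gene. Then take the ASTRID tree as your main estimate, marking any clades that the ASTRAL programs contradict.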